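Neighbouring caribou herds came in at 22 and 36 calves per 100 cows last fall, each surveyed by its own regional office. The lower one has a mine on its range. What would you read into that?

On its own, very little about the mine. With two herds and one year, the mine is confounded with everything else that differs, including who did the counting and when. A ratio of 22 deserves attention, since it is around or below what many herds need to hold steady, but I'd work through the explanations in this order.

1. The surveys may not be comparable. Offices can differ in dates, aircraft, coverage and how they treat yearlings, young bulls and unknowns. Counting young bulls as cows lowers the ratio, for example. Observed ratios can also rise through fall even while calves are dying, possibly because cows with calves join visible groups later. If the mine herd was flown a month or two earlier, timing could explain anywhere from none to all of the gap. Get both protocols, the dates and the raw group counts, and recalculate them the same way. If dates differ, estimate the date effect from past surveys, allowing for herd and year, and see whether the gap survives adjustment to a common day at both confidence limits of that effect.

2. The gap may be partly sampling error. With 100 cows classified per herd, it could be chance. With 500 or more spread across many groups, it probably isn't. Bootstrap by group to get an interval on the difference.

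3. The herds may really differ for ordinary reasons. Predation, snow, insects, forage and density can move a single herd this much between years. Look at whether the gap persists across the past five to ten surveys.

4. The mine may contribute, through displacement from good habitat or roads that help predators. That becomes credible if the gap opened after construction or expansion, and if collared cows with more exposure raise fewer calves.

The quickest useful step is to phone both survey leads, then plot both herds' histories with mine milestones, survey dates and method changes marked. A gap that predates development points away from the mine, while one that starts with a new protocol or schedule points to the survey.

If there is no usable history, survey both herds next fall with one crew in the same fortnight, using collars to spread the sample and photographs to check classification. Spring parturition rates would then separate fewer births from poorer calf survival.

Before calling either herd secure or declining, get adult cow survival too. At 90% survival, 22 calves per 100 cows is roughly break-even at best, while at 80% even 36 falls short.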